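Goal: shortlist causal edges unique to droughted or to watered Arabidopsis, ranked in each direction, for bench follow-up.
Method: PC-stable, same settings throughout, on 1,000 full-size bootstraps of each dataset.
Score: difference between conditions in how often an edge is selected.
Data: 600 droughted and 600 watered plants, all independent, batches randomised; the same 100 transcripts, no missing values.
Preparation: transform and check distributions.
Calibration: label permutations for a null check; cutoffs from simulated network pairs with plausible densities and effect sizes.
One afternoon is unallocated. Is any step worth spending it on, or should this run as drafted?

A difference in selection frequency is only useful if both datasets give an edge a comparable chance of appearing. Unequal sample sizes would undermine that, but there are 600 independent plants on each side, with identical transcripts and settings. Randomised batches keep processing from tracking treatment, and complete data mean that every test uses the same number of plants.

Is a bootstrap sample equivalent to a fresh one? Not quite, since duplicated plants make independence tests too willing to retain edges. That inflation operates in both conditions, however, and the frequencies serve as a ranking with simulated cutoffs, so they need not be literal probabilities.

Could a shared edge be easier to detect in one condition? Yes, because drought may change a transcript's variance or the number of neighbours competing to explain it. Unmeasured regulators may also create apparent links. These remain risks for individual candidates, but the distribution checks should expose nearly silent transcripts, and the simulations address plausible densities and effect sizes. Another afternoon of computing would not establish that an edge is causal or truly absent. The bench work exists to settle that.

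Are droughted and watered plants interchangeable when labels are shuffled? Even with identical wiring, their mean expression will differ, often greatly. A shuffled group then mixes two populations, so unrelated transcripts that both respond to drought become correlated. The permuted networks would contain treatment-driven edges that neither real network has, and their score differences could be a misleading reference. An ordinary log transformation leaves those shifts in place.

Does fixing that require a new analysis? It only requires removing each condition's own means and scales before pooling. With the usual partial correlation tests, this leaves both real networks exactly as they were, while making the permutation a better check of differences in dependence.

Standardise each transcript within its condition as part of the planned transformation, then run the rest as drafted. That takes minutes, and the afternoon can stay free.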